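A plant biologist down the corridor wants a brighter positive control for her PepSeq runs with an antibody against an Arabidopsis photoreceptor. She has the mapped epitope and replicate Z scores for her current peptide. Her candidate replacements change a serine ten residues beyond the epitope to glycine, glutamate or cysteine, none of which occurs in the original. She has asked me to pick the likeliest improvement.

I will rank the cysteine version last. Dimerisation sounds like a route to stronger capture, but a single added cysteine usually costs signal in this assay, even that far from the epitope. I cannot rank glycine against glutamate, since other flanking changes can move Z considerably either way without following residue identity. The evidence is limited, so I will suggest testing each replacement at several flanking sites in triplicate. Each residue's median variant-to-parent Z ratio will reveal any general effect, and she can keep whichever individual peptide reproducibly scores highest.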